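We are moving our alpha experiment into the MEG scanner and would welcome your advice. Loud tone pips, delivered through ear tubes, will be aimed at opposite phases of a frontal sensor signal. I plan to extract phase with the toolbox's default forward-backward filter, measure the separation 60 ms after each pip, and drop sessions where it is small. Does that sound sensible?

Base exclusions on phase at onset. In frontal EEG, forward-backward filtering nearly merges correctly targeted conditions by 60 ms, while causal estimation leaves them almost opposite. MEG might behave differently, so compare both methods at both times.

For causal phase, Fourier transform raw data ending at each time, zero negative and double positive frequencies, multiply by a causal band-pass response spanning 0.75 to 1.25 times individual alpha, invert, and read the endpoint's angle.

Report the later values as method-specific estimates, and keep every session that both methods put on target at onset.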